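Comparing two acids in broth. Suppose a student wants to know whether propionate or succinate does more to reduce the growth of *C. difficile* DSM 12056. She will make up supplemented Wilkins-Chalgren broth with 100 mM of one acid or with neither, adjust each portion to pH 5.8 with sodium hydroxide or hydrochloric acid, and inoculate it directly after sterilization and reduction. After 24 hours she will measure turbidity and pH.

The pH here is set by titration, and no buffer is added. That matters because 100 mM phosphate, though harmless alone at this pH, makes succinate inhibitory and intensifies propionate's effect. Experiments that include it need each acid tested at several buffer strengths. This recipe has no added buffer to interact with the acids, so the ordinary comparison applies.

The student should divide each acid culture's blank-corrected turbidity by the acid-free value and report the final pH alongside, since it can drift. She should go ahead as planned and count the acid with the lower ratio as the stronger inhibitor in this broth.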